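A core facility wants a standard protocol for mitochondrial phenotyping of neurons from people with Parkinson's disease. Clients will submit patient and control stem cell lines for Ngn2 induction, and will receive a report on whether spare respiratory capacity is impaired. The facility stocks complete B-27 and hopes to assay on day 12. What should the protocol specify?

The customary single assay cannot distinguish an absent deficit from a hidden one. Presenilin-mutant neurons appear normal at day 12 in complete supplement, yet deficient in a B-27 minus antioxidants recipe, by day 12 with miR-9/9* and miR-124 or day 20 without. Detection therefore depends on medium and age, so a trustworthy negative requires varying both. The effect differs from lab to lab, and whether it carries over to Parkinson's lines needs checking. Specify a day-5 split of all lines into both media, assays at both ages, and adoption of the recipe wherever it repeatably unmasks or enlarges a deficit with controls still healthy.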